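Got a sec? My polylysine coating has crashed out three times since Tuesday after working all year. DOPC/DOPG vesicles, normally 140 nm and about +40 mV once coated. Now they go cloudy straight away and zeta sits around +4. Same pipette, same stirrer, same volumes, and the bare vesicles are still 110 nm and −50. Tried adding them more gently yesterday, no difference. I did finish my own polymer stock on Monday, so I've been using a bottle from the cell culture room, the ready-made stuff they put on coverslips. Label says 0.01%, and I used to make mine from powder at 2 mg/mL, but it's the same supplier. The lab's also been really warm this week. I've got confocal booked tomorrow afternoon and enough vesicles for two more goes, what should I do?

It's almost certainly the bottle: 0.01% is 0.1 mg/mL, so you're adding twenty times less polylysine. That just neutralises the vesicles, hence +4 mV and clumping. The warmth is unlikely to matter.

1. Borrow powder of your usual molecular weight, make 2 mg/mL in your usual buffer, and coat half of one portion today.
2. If there's no powder, dilute a small vesicle aliquot twentyfold and use your usual volumes with the 0.01%, adding vesicles into stirred polymer. This restores the ratio and should leave plenty for confocal, though the bottle's molecular weight may differ.
3. Check for roughly 140 nm and +40 mV before committing the rest. If zeta is still low, increase the polymer to vesicle ratio.

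Skip rescuing the cloudy batches, as they rarely redisperse.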